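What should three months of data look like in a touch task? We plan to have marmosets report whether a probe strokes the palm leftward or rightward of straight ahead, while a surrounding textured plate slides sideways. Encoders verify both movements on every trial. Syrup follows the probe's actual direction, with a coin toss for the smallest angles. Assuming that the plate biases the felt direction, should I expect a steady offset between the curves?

Best answer: Mechanical wear would be many people's first thought, but your encoders would catch it. I'd think about the long exposure to feedback that contradicts the senses in a predictable way. When a recognisable context keeps making the same answer wrong, a learner becomes reluctant to give that answer in that context.

Your plate both produces the illusion and signals which correction will win syrup. So I'd expect an early offset that narrows, which you might misread as sensory adaptation. In visual motion tasks, such shrinkage can develop over a few dozen sessions. For marmoset touch it is a suspicion, which you can check by regressing daily offsets on session number, allowing for any stimulus changes.

The coin toss offers little protection, because errors at larger angles still favour one side. Always or never paying for small angles has the same weakness. To give yourself a chance of a steady offset, move the scoring line to where the stroke feels straight. First train unbiased performance with the plate still, then mix those trials with the sliding ones. Fit them jointly after every trial, using informative priors, with one decision bias common to all and a perceptual shift for each sliding direction only. From the first sliding session, give syrup according to which side of that shift the stroke falls on, without adding the decision bias.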